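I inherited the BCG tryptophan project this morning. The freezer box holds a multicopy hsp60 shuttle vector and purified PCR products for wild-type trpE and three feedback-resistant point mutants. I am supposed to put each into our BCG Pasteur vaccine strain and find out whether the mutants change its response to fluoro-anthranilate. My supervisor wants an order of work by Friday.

My habit would be to build everything in DH5α, but hsp60 will be switched on there. I could get the wild type easily and spend weeks finding no correct mutants. Unchecked TrpE probably harms E. coli, although the evidence is slim. I cannot rely on rich broth or the absent partner subunit to prevent that.

So competent BCG comes first, and the mutant ligations go directly into it. I will dephosphorylate the vector, since empty clones are costly with such a slow grower. After desalting into water, I will pulse at 2.5 kV, 25 µF and 1,000 Ω in 0.2 cm cuvettes, spread each whole recovery on 25 µg/mL kanamycin, and allow three weeks. The wild type can travel through DH5α.

A vector-only ligation plate will tell me how many colonies to screen. Junction PCR will exclude chromosomal trpE, and I will digest and sequence amplicons covering promoter and gene. Rescuing plasmids into E. coli would bring the obstacle back.

In tryptophan-free medium, I expect only the mutants to reduce fluoro-anthranilate susceptibility relative to empty vector.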